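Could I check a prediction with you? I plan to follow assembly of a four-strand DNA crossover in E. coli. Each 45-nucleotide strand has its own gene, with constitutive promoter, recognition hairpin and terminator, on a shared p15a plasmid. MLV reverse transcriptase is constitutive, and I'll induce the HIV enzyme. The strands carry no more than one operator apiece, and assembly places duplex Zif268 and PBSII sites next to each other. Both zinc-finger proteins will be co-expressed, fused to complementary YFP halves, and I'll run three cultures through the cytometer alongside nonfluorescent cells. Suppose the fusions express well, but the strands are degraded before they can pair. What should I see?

With the strands gone, your signal depends on whether anything else can bring the YFP halves together. One candidate is the plasmid, since the strand genes contain both operators as duplex DNA and the zinc fingers can bind them there. However, efficient templating needs the sites within a few nanometres of each other. Yours lie in separate genes, with hairpin, terminator and promoter sequence between them, so they are probably a hundred or more base pairs apart, roughly 30 nm or more along the DNA. Looping or supercoiling could allow occasional contacts, but p15a supplies only about ten to fifteen copies per cell. That is unlikely to rival a pool of crossovers holding the sites side by side.

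The other candidate is spontaneous association. Split YFP halves complement to some extent unaided, and the product is essentially irreversible, so well-expressed fusions may lift your cells above autofluorescence. How far depends on the split and the expression level, but this background should be present whether or not you induce the HIV enzyme.

I would therefore expect all three cultures to stay at a dim baseline, near or somewhat above the nonfluorescent cells, with no substantial rise on induction and little contribution from the plasmid's operators. Keep an uninduced portion of each culture to define that baseline, so that an offset from the nonfluorescent cells isn't read as assembly. The flat response would fit degradation, although it wouldn't distinguish it from failed strand synthesis or pairing.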